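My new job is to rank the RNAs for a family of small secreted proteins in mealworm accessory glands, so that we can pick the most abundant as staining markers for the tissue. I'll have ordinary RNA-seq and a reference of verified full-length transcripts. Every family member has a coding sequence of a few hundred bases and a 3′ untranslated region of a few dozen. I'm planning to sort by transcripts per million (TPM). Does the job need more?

Small secreted products and a gland ranking remind me of the ant venom genes whose TPM is high although their peptides are hard to find. Those genes have a long 3′ untranslated region covered much more deeply than the coding sequence. That stretch supplies most of the reads, so the score says little about coverage of the part that encodes the peptide.

Do my transcripts have such a stretch? They don't. Their untranslated ends are only a few dozen bases long, shorter than a typical read, and the coding sequence makes up most of each transcript. Since the reference is verified and full length, I'm not overlooking a long end that the annotation left off. A score for the whole transcript and a score for its coding part would draw on nearly the same reads.

A second ranking would therefore repeat the first. The markers will be used to stain RNA, so RNA abundance is also exactly what I need. I'll sort the family by TPM and pass the top few on for probe design.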